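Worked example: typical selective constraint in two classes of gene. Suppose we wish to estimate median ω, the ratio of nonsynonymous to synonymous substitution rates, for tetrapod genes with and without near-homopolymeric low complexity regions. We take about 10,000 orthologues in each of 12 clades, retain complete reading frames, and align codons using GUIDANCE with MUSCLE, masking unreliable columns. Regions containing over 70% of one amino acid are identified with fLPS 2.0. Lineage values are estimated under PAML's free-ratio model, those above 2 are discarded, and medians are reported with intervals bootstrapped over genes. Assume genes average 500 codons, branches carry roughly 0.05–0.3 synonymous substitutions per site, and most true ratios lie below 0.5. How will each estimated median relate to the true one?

Each estimated median should lie close to the true median for its class of gene.

A gene of 500 codons has roughly 375 synonymous and 1,125 nonsynonymous sites. The stated branches therefore carry about 20–110 synonymous substitutions and, at ω = 0.15, about 8–50 nonsynonymous ones. Individual ratios will be noisy, but the median over many genes is stable and insensitive to occasional extreme values. Synonymous sites are far from saturation, and masking limits false amino acid changes caused by misalignment.

Could discarding values above 2 pull the medians down, perhaps more in one class? That would require a substantial fraction to be discarded. With true ratios mostly below 0.5 and dozens of synonymous changes on a typical branch, few estimates will reach 2. Even removing the top 2% would only move the reported median to the original 49th percentile, a shift of roughly a few thousandths in ω. The effect remains slight even if one class loses that much and the other loses nothing.

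The 70% purity threshold defines what counts as near-homopolymeric, and it is applied without reference to ω. Another threshold would describe a somewhat different set of genes, but this one does not bias the estimate for the set we have chosen.

We can thus report both medians with their bootstrap intervals, and read a clear gap as a difference in typical constraint between the classes.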